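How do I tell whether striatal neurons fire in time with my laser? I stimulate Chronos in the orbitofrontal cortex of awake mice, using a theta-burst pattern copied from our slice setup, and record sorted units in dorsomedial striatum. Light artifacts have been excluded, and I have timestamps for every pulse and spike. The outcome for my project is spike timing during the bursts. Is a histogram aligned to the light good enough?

Most people would start with that histogram, and it is right here. Align spikes to burst onset, use 1 ms bins, compare peaks with histograms from jittered spike times, and summarize by mouse.

Borrowed slice patterns become a problem when you assume they leave lasting plasticity. In this pathway, awake theta-burst may leave none, although labs' results are mixed and you would need to check against test-pulse-only controls. Your outcome is timing during delivery, which you measure directly and which requires no lasting change. Go ahead with the histogram.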